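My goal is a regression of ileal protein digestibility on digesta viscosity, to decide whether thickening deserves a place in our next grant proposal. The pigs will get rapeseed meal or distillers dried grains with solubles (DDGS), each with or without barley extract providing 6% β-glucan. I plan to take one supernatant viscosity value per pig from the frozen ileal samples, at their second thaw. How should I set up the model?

Fix the viscosity measurement before fitting anything. Thawed ileal supernatant from extract-fed pigs hardly differs from that of controls, so your predictor would have little spread, and you could drop thickening from the proposal without good reason. After both are heated, the extract samples exceed their controls by severalfold to almost a hundredfold.

Clarify each sample at 12,000 × g for 10 minutes and measure at 20°C and 129 s⁻¹. Then heat every supernatant at 80°C for 10 minutes, cool it and measure again. Include the controls, which about double.

First compare heated extract with heated control within each basal diet, expecting a gap roughly ten times larger with DDGS. Then fit digestibility against log viscosity, basal diet and their interaction, once with the unheated values and once with the heated ones.

Which value better represents the intestine remains open, and a slope could reflect other effects of the extract, so describe any relationship as an association. Report both models, and keep thickening under consideration even if the unheated one is flat.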